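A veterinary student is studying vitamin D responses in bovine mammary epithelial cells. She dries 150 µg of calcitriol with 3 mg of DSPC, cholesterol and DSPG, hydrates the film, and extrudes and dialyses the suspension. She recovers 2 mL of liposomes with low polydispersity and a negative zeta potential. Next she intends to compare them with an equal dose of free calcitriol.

Question 1. What stock concentration should she expect?

She should expect about 3.6 µM. Concentration in µM equals 2.4 × input in µg × fraction retained / volume in mL, and DSPC liposomes containing cholesterol hold only around 2% after processing. Assuming full retention gives 180 µM and would make underdosed liposomes seem ineffective beside free drug.

Question 2. Would changing the charged lipid or the main phospholipid raise the content more?

Changing the main phospholipid would. Unsaturated DOPC in place of DSPC brings retention to roughly 60%, or about 110 µM here. A cationic DSPC formulation loads as poorly as her anionic one.

Question 3. Can her existing measurements establish equal doses?

They cannot, since well and poorly loaded vesicles have similar sizes and zeta potentials. The percentages above also have a narrow evidence base. She should quantify calcitriol by reversed-phase chromatography and calculate loading as 100 × concentration after dialysis / concentration before extrusion, adjusted for volume. Measuring lipid alongside reveals any vesicle loss. The assayed drug content then sets her dose.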